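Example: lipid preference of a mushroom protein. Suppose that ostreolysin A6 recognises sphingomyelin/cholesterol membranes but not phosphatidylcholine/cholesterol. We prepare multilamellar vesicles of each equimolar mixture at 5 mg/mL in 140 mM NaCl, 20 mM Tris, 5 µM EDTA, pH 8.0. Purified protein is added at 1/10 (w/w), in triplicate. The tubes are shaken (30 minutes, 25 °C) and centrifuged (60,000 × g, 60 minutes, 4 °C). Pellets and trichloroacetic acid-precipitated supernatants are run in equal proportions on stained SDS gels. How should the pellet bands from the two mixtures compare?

Co-sedimentation was developed for soluble proteins that bind the surface of intact vesicles. It relies on free protein staying in solution, both kinds of vesicle pelleting, and the protein leaving them intact.

The first concern is that ostreolysin A6 could reach the pellet on its own. It is a soluble protein of about 15 kDa, so at roughly 2 S it would travel less than a millimetre during this spin. A large fraction would have to aggregate to obscure the comparison, which is unlikely after 30 minutes at 25 °C in mild buffered saline. Lipid-independent aggregation would also add to both pellets, so it could not create a preference. A tube without lipid would measure this background.

Unequal vesicle recovery could matter if most of the phosphatidylcholine vesicles stayed suspended. However, large, cholesterol-rich multilamellar vesicles of both compositions should pellet well in this light buffer after an hour at 60,000 × g. Nor should the protein break them up, since it binds at the surface and needs its partner, pleurotolysin B, to form pores.

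The sphingomyelin/cholesterol pellet should therefore show a strong band near 15 kDa, with a correspondingly depleted supernatant. The phosphatidylcholine/cholesterol pellet should show little or none, apart from a trace in trapped buffer, with nearly all the protein in the supernatant. Some protein may remain unbound even with sphingomyelin, because only the outermost bilayer is accessible, but the preference should be clear.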